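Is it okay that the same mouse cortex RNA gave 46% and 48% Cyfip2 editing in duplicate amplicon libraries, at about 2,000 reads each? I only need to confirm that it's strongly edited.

Yes, that's good agreement. At 2,000 reads, sampling alone gives each estimate a 95% margin of about two percentage points, so 46% and 48% are well within the expected scatter. You can call Cyfip2 strongly edited in this sample and report about 47% from two technical replicates, with no need to repeat it.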